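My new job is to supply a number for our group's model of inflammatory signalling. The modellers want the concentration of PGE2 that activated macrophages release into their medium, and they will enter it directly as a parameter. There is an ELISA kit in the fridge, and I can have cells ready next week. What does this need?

Any overestimate would go straight into the model. For one kit and mouse marrow macrophages after 24 hours with Pam3CSK4, ELISA notably exceeds liquid chromatography–tandem mass spectrometry (LC-MS/MS). Other labs' experience is mixed, so I'll check ours.

I'll split four supernatants between methods, along with supernatant from activated, indomethacin-treated cells, unspiked and spiked with verified PGE2 near sample level. Neither method has proved more accurate here, so missing the spike means recalibrating and repeating. If both recover it and the samples match, ELISA will do. Failing that, I'll supply spike-checked isotope-dilution LC-MS/MS values.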